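What happens when an experiment changes which cells can be seen? Stimulated macrophages normally rupture, whereas those without the pore-forming protein gasdermin D stay in place. Since ruptured cells drop out of a whole-well measurement of reactive oxygen, the normal response is understated and the genotypes can seem alike.

In young mice, some prenatal treatments make neurons lose an identifying marker. An engineered enzyme made from the marker's gene can remain, possibly because it decays slowly, and still allows them to be labelled. Rejecting these marker-negative cells as labelling errors understates the treatment's effect. The mechanisms differ, but both measurements omit cells because they responded.

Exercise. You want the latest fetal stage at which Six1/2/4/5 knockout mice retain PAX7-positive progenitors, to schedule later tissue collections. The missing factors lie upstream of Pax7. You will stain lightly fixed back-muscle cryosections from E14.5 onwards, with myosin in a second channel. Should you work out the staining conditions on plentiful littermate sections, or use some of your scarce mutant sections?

Solution. Once again, responding to the manipulation may remove a cell from the measurement. Like the neurons, mutant progenitors can be present without a detectable marker, probably because their PAX7 is low. As with the macrophages, the omission falls on one genotype, although here the fix is better detection, with no rupture to prevent. A protocol tuned on littermates could date the disappearance days too early.

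Use the mutant sections. Citrate retrieval and Triton detect control cells, yet suggest that mutants have none at E14.5, when a reduced population remains. Seeing it requires −20°C acetone for 10 minutes and a 10-minute air-dry ahead of blocking, a practical finding with limited evidence behind it. On consecutive E14.5 mutant sections, test citrate, acetone and the two together against no-primary controls. Carry the treatment with the best specific nuclear signal through every stage and both genotypes.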